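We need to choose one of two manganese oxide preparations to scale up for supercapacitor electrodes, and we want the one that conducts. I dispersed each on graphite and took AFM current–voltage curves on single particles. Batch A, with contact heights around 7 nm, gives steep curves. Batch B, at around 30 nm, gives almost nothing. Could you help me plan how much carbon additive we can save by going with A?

Hold off on cutting carbon, because A may merely be thinner. Tip–substrate leakage can pass for conduction up to about 20 nm. Findings vary among labs, and your limit could be much lower, so determine it first.

Measure dry insulating and conducting particles spanning both batches' heights, keeping substrate, tip type and settings identical. Plot near-zero dI/dV against measured tip height. Compare batches only where the insulator reads as noise and the conductor stays high. If A lies below that range, these curves cannot justify choosing it. Test thicker, continuous pieces of both.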